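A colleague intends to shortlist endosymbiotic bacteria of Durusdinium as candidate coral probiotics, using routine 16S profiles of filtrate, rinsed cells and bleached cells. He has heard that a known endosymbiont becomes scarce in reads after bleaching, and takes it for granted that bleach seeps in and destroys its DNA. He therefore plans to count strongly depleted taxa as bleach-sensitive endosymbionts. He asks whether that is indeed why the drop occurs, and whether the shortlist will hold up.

The effect is real, but his explanation is only a hypothesis. The chlamydial symbiont of Cladocopium lives inside cells and on their walls, and bleaching takes it from abundant to a few percent of reads or less. It could be that most of the population is outside, conceivably as an infectious stage, so that the small share is accurate. Alternatively, bleach might harm its DNA within the host more than that of other bacteria. The drop does not distinguish these accounts, and Durusdinium's bacteria need not follow the same pattern.

The main flaw in the plan is that ordinary surface bacteria are depleted too, so he could fill his shortlist with them.

He should check association against the filtrate and report both cell fractions' shares, without reading their ratio as the proportion inside. He should then apply taxon-specific fluorescence in situ hybridization, with an antisense control, to rinsed, unbleached cells, counting internal and wall signals in orthogonal confocal views of a few dozen positive cells.

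I recommend keeping the depleted taxa as closely associated candidates of unresolved location, and promoting only those with clear internal signal.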